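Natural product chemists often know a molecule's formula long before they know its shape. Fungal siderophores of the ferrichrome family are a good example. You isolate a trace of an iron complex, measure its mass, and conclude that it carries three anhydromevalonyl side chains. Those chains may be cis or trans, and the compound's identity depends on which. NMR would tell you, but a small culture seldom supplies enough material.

Tandem mass spectrometry can decide without chemical degradation, provided you first pull out the metal with a chelator such as 8-hydroxyquinoline. With iron bound, the isomers break apart similarly. Select the protonated free ligand and ask what leaves. When side chains peel away successively, at 112.052 Da each, and little else happens, assign cis. When an internal hydroxyornithine readily leaves and all three chains remain, assign trans. That loss is 130.074 Da, whereas 130.063 Da is merely a chain plus water. Experience covers only a few ferrichromes, so test unclear spectra against known isomers.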